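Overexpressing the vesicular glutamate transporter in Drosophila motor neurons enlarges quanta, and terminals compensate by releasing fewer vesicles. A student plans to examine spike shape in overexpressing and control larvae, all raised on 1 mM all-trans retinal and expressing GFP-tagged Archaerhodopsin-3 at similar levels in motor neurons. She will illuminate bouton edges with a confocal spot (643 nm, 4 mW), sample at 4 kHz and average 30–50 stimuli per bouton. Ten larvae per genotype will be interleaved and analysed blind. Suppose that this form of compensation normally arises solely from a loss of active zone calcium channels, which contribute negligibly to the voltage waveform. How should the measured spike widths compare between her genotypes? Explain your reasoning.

Archaerhodopsin fluorescence follows membrane voltage with submillisecond kinetics, so the averaged trace reports a waveform set mainly by sodium and potassium currents. The lost calcium channels contribute negligibly to that waveform, so release can fall without the spike changing.

Could the sensor disrupt compensation itself? Nothing here suggests so, and even if it prevented the channel loss, retaining those channels would leave spike width unchanged. Any pump current or temporal blurring is shared by both genotypes, since expression, retinal and illumination are matched.

The measured spike widths should therefore be the same within experimental error, as expected for compensation acting downstream of the action potential.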